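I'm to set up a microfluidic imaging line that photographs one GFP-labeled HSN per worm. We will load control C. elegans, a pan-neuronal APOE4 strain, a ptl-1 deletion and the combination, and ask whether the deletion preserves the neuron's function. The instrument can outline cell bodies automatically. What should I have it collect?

I should collect side views of sterilized day 3 adults and score kinks or hooks between soma and vulva. Cell outlines would mislead, since the deletion alone makes somas look larger and dimmer without increasing internal hatching.

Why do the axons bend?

That is unsettled. Bends accumulate during adulthood and may reflect degeneration, though growth could bend the axon or expose an earlier flaw.

I'll log blebbing, beading and loss separately, verifying loss independently of GFP. Both scores track internal hatching, and I'll require that agreement with our fertile worms before claiming rescue.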